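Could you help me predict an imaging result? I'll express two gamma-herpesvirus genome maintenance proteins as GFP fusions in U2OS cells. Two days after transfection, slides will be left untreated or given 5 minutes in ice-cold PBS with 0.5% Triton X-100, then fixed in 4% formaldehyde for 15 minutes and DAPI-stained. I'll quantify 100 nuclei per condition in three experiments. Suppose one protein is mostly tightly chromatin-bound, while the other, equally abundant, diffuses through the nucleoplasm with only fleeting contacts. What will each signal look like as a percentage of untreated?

Triton permeabilizes the plasma and nuclear membranes, letting soluble protein escape while chromatin stays behind. Could five cold minutes leave enough free protein to mimic binding? That is unlikely, because even a large fusion diffuses across a nucleus in seconds, and fleeting contacts delay it little. GFP itself has little affinity for chromatin, and both proteins carry the same tag, so it won't create a difference between them.

As rough estimates of background-subtracted nuclear intensity, the tightly bound protein should retain 70–90% of its untreated signal and still overlap DAPI. The diffusing protein should fall to around 10% or less, leaving nearly dark nuclei.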